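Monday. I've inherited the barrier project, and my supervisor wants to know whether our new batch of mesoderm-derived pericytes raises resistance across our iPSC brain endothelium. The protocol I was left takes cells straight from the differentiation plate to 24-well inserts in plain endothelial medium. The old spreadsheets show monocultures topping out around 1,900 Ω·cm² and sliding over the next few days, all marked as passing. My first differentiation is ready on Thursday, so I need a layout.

I'll add 10 µM Y-27632 for the first 24 hours on the inserts, even though these cells won't have been frozen. Freshly dissociated cells also attach and spread better with ROCK inhibition, and skipping it can cost about half the TEER. Pericytes can make up that loss, so the inherited protocol could have me crediting them with induction when they had only repaired my plating. Those passing marks don't reassure me, since a weakened sheet can be confluent, stain normally and clear 1,500 Ω·cm².

On Thursday I'll give the cells 15–20 minutes in Accutase and collect one pool. Half gets inhibitor and half doesn't, because this effect rests on limited evidence and I need to check our line. Both go onto collagen IV/fibronectin-coated filters at 3 × 10⁶ cells/cm², a starting density I shouldn't assume is optimal.

On Friday, at 24 hours, I'll change top and bottom compartments to inhibitor-free medium. Only afterwards will half of each set go over pericytes, so they never see the drug. I want roughly one pericyte per five endothelial cells, on the well floor, since putting them on the seeding surface can destroy most of the resistance. Everything stays in endothelial medium to sustain the barrier.

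Four conditions in duplicate make eight inserts plus a blank, repeated over at least three independent differentiations. I'll measure daily for seven days, subtract the blank resistance and multiply by filter area. My supervisor gets absolute peaks and curves normalized to each differentiation's monoculture peak.

I'm fixing the interpretation now. A benefit confined to untreated cells, ending near the treated monoculture, means rescue. If we want to pursue that, I'll add pericyte-conditioned endothelial medium to untreated cells next time. A benefit above a high, steady, treated monoculture supports real enhancement. Finding no difference would still leave small gains possible and transcytosis untested.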